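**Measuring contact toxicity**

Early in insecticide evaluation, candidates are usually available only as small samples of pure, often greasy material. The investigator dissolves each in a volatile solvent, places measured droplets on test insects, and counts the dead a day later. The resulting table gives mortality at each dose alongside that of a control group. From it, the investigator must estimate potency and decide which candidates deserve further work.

Such a table can contain false negatives, because dissolving a lipophilic compound does not guarantee its delivery. Solvent alone may inflate the LD50 by a factor of ten or more. A little nonionic surfactant can prevent this, probably by helping the dose spread over and cross the waxy cuticle.

Use ethanol containing 0.01% (v/v) Tween-80 for the stock, every dilution and the controls. Test about five doses at threefold spacing, with three cohorts of some ten insects at each. Keep control mortality below 10%, and fit the curve after applying the correction (T − C)/(1 − C), where T and C denote treated and control proportions dead. Always quote the vehicle.

Before declaring inactivity, compare equal doses with and without surfactant, each against its own control. Change solvent or increase the dose only when both fail. This practice rests on limited evidence, chiefly from psyllids, so use that comparison to confirm benefit and tolerance in other species. Formulated products generally contain adjuvants already, while fed or injected doses bypass the cuticle.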